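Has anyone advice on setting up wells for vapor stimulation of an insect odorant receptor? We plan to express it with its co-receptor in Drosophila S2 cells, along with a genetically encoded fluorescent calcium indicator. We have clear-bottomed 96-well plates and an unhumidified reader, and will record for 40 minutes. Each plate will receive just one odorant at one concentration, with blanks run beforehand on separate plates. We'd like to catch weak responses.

Best answer: Vapor wandering between wells is the standard worry, but with one stimulus per plate it can't mix up your treatments.

What you still have to choose is the depth of a bath that both delays the stimulus and keeps the cells healthy. Minimizing the delay looks like free sensitivity, but that reasoning holds only while the cells remain equally responsive.

Mammalian cells with the luminescent GloSensor reporter show how it can fail. Their vapor response at 20 µL is about a third of that at 50 µL, possibly because of drying, osmotic stress or reduced substrate. Your indicator needs no substrate, but your wells can still lose water over 40 minutes. I suspect, without knowing, that a thin layer could make weak ligands look inactive.

Start at 50 µL, and don't go lower on diffusion grounds alone. Test 20 to 70 µL in 10 µL steps, subtract unstimulated wells of matching volume, and compare peaks over at least three independent experiments. In parallel, add a known agonist directly at a fixed final concentration. If that response also falls in shallow wells, suspect the cells or readout. Then use the best volume in every well.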